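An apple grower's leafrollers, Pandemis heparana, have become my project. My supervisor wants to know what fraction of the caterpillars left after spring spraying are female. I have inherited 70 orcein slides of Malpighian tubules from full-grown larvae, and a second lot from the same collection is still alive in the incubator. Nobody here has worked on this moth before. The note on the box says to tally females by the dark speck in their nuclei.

Full-grown larvae are what catches my attention, because their tubule nuclei will be highly polyploid. The speck is a mass of W chromosome copies, and it does not always keep pace with the nucleus. Female Lobesia botrana show it plainly in the third instar, can lose it in the fifth, and have fragments as adults. Codling moths keep it. Both are tortricids, so kinship cannot tell me what my leafroller does, and I cannot yet read a blank slide as male.

First, I will dissect full-grown larvae from the live lot and identify testes or ovaries. This matters most, since it gives me known sexes at the right stage. I will fix their tubules briefly in Carnoy, stain with 1.5% lactic acetic orcein, and have someone code the slides.

Second, I will read many nuclei per control and calculate s, the fraction of known females scored positive. There is no standard value to borrow. If no females show a speck, I will rely on anatomy, since the body may be lost or the species may lack a W.

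Third, I will score the inherited slides, accepting any consistent speck as female. Negatives become males only if my control females were reliably positive. Otherwise they stay undetermined. I can search their smaller nuclei, but that fallback is untested and finding nothing settles nothing.

Fourth, with F females and U undetermined, I will report the range F/70 to (F+U)/70. The undetermined stay in the denominator because the males are among them. If no control male scores positive, F/(70 × s) estimates the female fraction, though it identifies no individual. A value near one half would not validate my scoring.

Finally, I will rear the remaining larvae and sex the pupae as a separate check. Next season I will try third instars, with their own controls.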